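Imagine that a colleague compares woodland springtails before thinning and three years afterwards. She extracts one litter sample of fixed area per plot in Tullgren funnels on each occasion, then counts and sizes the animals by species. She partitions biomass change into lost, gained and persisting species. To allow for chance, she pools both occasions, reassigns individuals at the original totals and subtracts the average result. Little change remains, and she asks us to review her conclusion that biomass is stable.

Most people would reach for that permutation first, and it does test relative abundances. It cannot establish stable biomass. Were every springtail species to become half as numerous, the permutation would reproduce the full fall, leaving nothing after subtraction.

She should redo the baseline within occasions. From each extract of N animals, she should select a random set whose size is Poisson with mean N/2, leaving the others as the second half and redrawing if either is empty. Partitioning one half against the other gives the lost, gained and shared biomass seen with no time elapsed. She should then partition before against after using those same halves, and present both sets of components per half-sample.

For funnel extracts, the equivalence of halves and field replicates needs checking. She can collect two litter samples in several plots, merge each pair's records and divide them many times. If real losses and gains sit within the range of those divisions, halves will serve, and if consistently above it, she needs true replicates. She should replace the claim of stability with this reanalysis.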